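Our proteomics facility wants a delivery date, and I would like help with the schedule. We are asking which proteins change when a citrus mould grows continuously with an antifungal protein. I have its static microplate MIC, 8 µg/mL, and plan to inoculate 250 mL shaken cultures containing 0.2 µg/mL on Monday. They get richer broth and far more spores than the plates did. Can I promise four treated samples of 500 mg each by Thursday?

Your date depends on having mycelium, and MIC/40 may give none. With strong shaking, a protein present from inoculation can block growth near MIC/60 and remove about 95% of biomass near MIC/130, even with richer broth and more spores.

Spend next week piloting your exact cultures, halving from 0.5 to about 0.008 µg/mL alongside untreated flasks. Widen the series if none gives partial growth. At a dose that inhibits consistently, divide 500 mg by the yield per flask, round up, and multiply by four. Book the facility once you know that number.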